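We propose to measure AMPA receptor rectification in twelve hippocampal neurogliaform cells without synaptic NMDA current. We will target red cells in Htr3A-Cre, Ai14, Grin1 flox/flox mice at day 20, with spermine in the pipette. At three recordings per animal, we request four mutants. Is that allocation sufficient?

Your arithmetic equates being labelled with being affected. When a tool's coverage is incomplete, mixed groups yield weakened contrasts. An activation reporter in newly injured hearts, for instance, misses most activated fibroblasts, probably owing to lag, and so dilutes the sorted comparison. Your twelve cells would also be a mixture, and a rectification change could go unnoticed.

Expect about three nulls. With Htr3A-Cre, a quarter lose all synaptic NMDA current, while half retain NMDA/AMPA ratios above 1. Day 20 is no better than days 6–11, for unknown reasons, and the near-complete loss under Nkx2.1-Cre is no guide. Please request sixteen mutants for 48 recordings, adjusting after a calibration pilot. Measure the ratio in every cell, and include the escapers as controls within each slice.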